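A bigger peak looks like more product. But when leaves making the drug precursor taxadiene are given extra HMGR, an upstream enzyme, what grows is a compound of the plant's own. It leaves the chromatography column almost with taxadiene and shares its main ions. Empty-vector controls miss it, since they lack the enzyme that raises it.

In general, a reading shared by two substances cannot say which is present.

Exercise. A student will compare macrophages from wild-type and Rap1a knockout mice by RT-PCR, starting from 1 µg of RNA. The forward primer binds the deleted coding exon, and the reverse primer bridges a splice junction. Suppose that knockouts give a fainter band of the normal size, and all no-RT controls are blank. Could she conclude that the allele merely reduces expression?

Solution. She would be identifying a product by length, which pools all templates yielding that length. Her band corresponds to the peak, and the plant's compound to RNA from two Rap1a retrocopies, spliced messages reinserted in the mouse genome. Her controls are blind too, since omitting reverse transcriptase removes the copies' RNA signal along with the parent's. She could mislabel a null as a partial loss.

The conclusion doesn't follow, because transcribed copies retain both primer sites in a complete knockout. Unlike the leaf compounds, the products need a sequence test to separate them. She should first locate the copies by genome search, then digest both genotypes' products at a parent-only site, beside pure parental product. A null should yield no parental fragments, and several sequenced clones should all match the copies.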